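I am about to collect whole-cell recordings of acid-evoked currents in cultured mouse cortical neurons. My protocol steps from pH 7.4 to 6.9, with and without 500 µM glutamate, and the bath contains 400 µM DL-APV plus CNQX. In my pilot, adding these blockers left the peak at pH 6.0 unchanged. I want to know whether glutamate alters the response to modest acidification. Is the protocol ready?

Replace your blockers with 50 µM D-AP5 and 10 µM NBQX in every solution. The L-isomer in DL-APV directly enhances ASIC1a, the main channel behind your current, just as glutamate does. Your baseline would already be potentiated, so you could underestimate glutamate's effect.

Your pilot could not reveal this. Potentiation shifts activation toward less acidic values, and at pH 6.0 the peak is already saturated. At pH 6.9 you are on the steep part of the curve, where a shift of 0.1 unit can add roughly half again to the current. For the same reason, adjust paired solutions to within 0.02 pH units once everything is dissolved.

Leave more than a minute between steps, alternate control and glutamate applications, and finish by confirming that ASIC blockade abolishes the response. Do not substitute CGS19755, which suppresses the very glutamate effect you are seeking.

This pharmacology rests on limited evidence. If you want to keep CNQX, first test it on steps from pH 7.4 to 7.0, with and without glutamate, in ASIC1a-expressing cells lacking glutamate receptors.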